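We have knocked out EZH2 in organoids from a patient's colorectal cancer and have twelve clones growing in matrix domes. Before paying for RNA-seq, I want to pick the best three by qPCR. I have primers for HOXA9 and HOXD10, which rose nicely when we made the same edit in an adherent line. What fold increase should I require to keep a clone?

Don't require any. Choose clones by loss of EZH2 protein and reduced global H3K27me3. Which genes respond depends on the culture system. In mouse lung adenocarcinoma, deletion raises Hox expression in monolayers, but organoids retain H3K27me3 at those promoters and keep them silent. Your cutoff could therefore discard true knockouts. Look instead for responses among tissue-lineage genes that lose the mark. This pattern is unconfirmed in human colon, so inspect absolute HOX counts and map H3K27me3 in your edited and parental organoids.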